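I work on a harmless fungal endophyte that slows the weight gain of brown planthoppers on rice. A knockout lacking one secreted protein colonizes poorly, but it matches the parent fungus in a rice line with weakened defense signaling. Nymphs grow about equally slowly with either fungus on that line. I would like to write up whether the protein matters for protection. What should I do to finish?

Find out first whether that rice line changes why the hoppers stay small, since avoiding sap and being harmed by it can yield identical weights. Set up both rice genotypes with each fungus and with none. Record phloem feeding electrically, and reweigh nymphs after a spell on fungus-free normal rice. Compared with their own genotype's transferred controls, deterred hoppers regain their growth rate, having fed less. Full feeding with lasting slow growth points to toxicity, and other patterns are uncertain. Call the protein dispensable as a trigger only if the knockout matches the parent's mechanism on normal rice.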